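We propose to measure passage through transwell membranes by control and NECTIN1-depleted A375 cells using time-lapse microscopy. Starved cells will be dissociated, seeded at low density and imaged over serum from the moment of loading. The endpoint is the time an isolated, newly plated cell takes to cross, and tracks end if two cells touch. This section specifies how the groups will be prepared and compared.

Each crossing time comes from one cell responding to serum on its own. Sparse, immediate seeding can hide NECTIN1's restraint of A375 migration, so studies of adhesion between neighbours need dense, settled cultures. Our endpoint concerns newly plated cells without neighbours, and dense settling would remove the very cells it describes.

We will match starvation and loading, censor tracks at contact or the end of imaging, and compare crossing times across independent experiments. Any reproducible difference will stand for isolated cells. Seeding will remain sparse, with the gradient applied immediately.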